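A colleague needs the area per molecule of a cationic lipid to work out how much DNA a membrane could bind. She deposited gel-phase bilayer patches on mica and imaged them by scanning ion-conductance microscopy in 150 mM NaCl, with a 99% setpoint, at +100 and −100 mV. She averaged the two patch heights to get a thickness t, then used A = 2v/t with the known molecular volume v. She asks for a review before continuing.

The formula is sound, but the thickness needs replacing. Each height equals t plus the pipette's standoff over lipid minus its standoff over mica. Standoff peaks near zero charge and falls for either sign, so averaging polarities leaves strongly charged mica looking too low. Her thickness could be several nanometres too large, making A too small and overstating the DNA capacity.

She should search her images for a second bilayer lying on the first. That step joins identically charged surfaces, so the standoffs cancel. It should vanish when she subtracts the aligned images, and she can then use its height as t.

Without stacks, she can use atomic force microscopy at about 100 pN. Alternatively, she can subtract a standoff difference modelled for her own pipette, treating the result as an estimate to check independently.

Both scans remain useful. At her settings, the lipid's charge density exceeds mica's by about 5.8[h(−100) − h(+100)] mC/m², with heights in nm. The DNA calculation should wait for the new thickness.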